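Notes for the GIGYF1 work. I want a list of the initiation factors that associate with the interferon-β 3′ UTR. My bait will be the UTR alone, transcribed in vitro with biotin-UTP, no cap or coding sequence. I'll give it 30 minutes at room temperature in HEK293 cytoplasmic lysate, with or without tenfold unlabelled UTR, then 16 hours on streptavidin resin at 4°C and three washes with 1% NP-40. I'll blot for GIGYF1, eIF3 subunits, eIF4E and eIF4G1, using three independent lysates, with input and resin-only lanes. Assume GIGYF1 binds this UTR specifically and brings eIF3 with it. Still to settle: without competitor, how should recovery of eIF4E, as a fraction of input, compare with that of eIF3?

Recovery of eIF4E should be much lower than that of eIF3, probably at or near the resin-only background. GIGYF1 and the eIF3 subunits should be clearly enriched, and should drop when unlabelled UTR is added.

eIF4E binds RNA through the m7G cap, and my transcript has none. eIF3 has a route onto the bait through GIGYF1, but that route should not carry eIF4E, because GIGYF1's cap-binding partner is the related protein 4EHP. That leaves indirect recruitment through eIF4G1, which can contact both eIF3 and RNA. This could bring down a trace, but with no cap or poly(A) tail to stabilise the assembly, I would not expect it to approach the recovery of eIF3.

Could eIF4E and eIF4G1 be bound and simply go missing during the procedure? That would take either a failed blot or selective loss from the resin. The input lanes test the antibodies and transfer, including transfer of the large eIF4G1, and enrichment of GIGYF1 and eIF3 would show that the RNA and capture worked. The long incubation is cold, and NP-40 is a mild detergent that the eIF4E–eIF4G1 complex normally tolerates. Fleeting contacts could wash off, as in any pull-down, but I am listing stable associations, and there is little reason for eIF4E to be bound in the first place. A blank eIF4E lane beside a good input band can therefore be read as little or no stable association.

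I'll run the experiment as designed. For each protein I'll subtract the resin-only signal, divide by input after allowing for the fraction loaded, and compare across the three lysates. The expected list is eIF3, alongside GIGYF1, with little or no eIF4E and probably little eIF4G1.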